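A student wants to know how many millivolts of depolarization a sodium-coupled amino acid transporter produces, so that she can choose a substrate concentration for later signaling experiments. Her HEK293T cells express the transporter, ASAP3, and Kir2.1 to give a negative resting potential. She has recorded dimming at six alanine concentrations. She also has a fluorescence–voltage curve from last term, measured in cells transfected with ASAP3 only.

**Question 1. Can last term's curve convert the dimming into millivolts?**

No. Kir2.1 changes the indicator itself, probably by contacting its voltage-sensing domain, although that contact is only inferred. With equal masses of channel and sensor DNA, expect ASAP3 to lose about half its response and its midpoint to move positive. The old curve would probably understate the depolarization, leading her to choose too much alanine. She cannot simply double her values, because the distortion depends on each cell's channel expression.

**Question 2. How should she measure the distortion?**

She should clamp cells with and without Kir2.1 from −120 to +80 mV, divide fluorescence by its value at −120 mV, and fit each cell with

F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)).

Here A is amplitude, Vh is midpoint and k is slope factor. Nearly flat curves give unreliable fits.

Next she should compare midpoints and calculate ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). On a plot of ΔF against current density at −120 mV, extra scatter and weaker responses at larger currents suggest interference. If nonconducting Kir2.1-V302M also suppresses the signal, clamp error is not the explanation, and series-resistance correction will not help.

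**Question 3. How can she obtain trustworthy voltages?**

The most useful change is to replace the channel. Kir2.2 is a reasonable first candidate, but she must titrate its DNA against measured resting potential and confirm by the same clamp comparison that the loss and shift are small.

If Kir2.1 must stay, she can try the S1 substitution A79W, which protects rEstus-type sensors, and recheck the curve and kinetics in ASAP3. Either way, she should calibrate at the channel expression used in her experiment and repeat the alanine series before choosing a concentration.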